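Several measurements with one weakness between them may be worth little more than one. Take the naming of freshwater bacteria from gene sequences. Close genera differ by a few bases, so small errors in the reference alignment can misplace a sample. Try another tree-building method and you may get the same wrong genus, because you fed it the same alignment.

Or take a fragile medicine milled with a carrier. Much of it can be lost, probably to heat and shear, while thermal, diffraction and infrared tests all look encouraging. None of them tells you how much is intact. In both examples, the tests agree without ever examining the thing that went wrong.

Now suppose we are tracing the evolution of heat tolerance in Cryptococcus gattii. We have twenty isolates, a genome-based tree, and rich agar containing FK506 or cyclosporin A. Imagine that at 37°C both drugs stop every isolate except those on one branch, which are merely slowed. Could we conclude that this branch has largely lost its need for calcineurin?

Ask what all those results take on trust, because a fault there will run through every one. Our drugs are the two tree methods, and the unexamined step is inhibition inside the cell. Close relatives might all admit little drug or pump it out, although those explanations are untested. We could then announce the loss of a requirement when what had evolved was drug tolerance.

So no, we couldn't. Two inhibitors with different binding proteins can both understate a tolerant strain's dependence, and you should expect deletion to hit harder. Make two independent catalytic-subunit mutants in representatives on and off the branch. Compare them with their parents in fivefold spot dilutions after 48 hours at 24°C and 37°C. If the branch's mutants still do better, remember that an advantage on agar can vanish in liquid. Grow triplicate shaken cultures for up to 96 hours before marking any change on the tree.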